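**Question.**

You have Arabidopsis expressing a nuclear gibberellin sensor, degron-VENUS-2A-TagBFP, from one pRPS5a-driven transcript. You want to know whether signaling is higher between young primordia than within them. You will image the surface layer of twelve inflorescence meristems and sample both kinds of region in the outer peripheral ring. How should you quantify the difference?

**Model answer.** Uneven promoter activity is the usual concern, but one transcript supplies both colors, so division allows for it.

Comparing a ratio between places does require its parts to scale together in each place, or division itself creates differences. In urine analysis, for instance, correcting for dilution gives a false rise in any signal that doesn't dilute. This reporter has such a weakness: for unknown reasons, VENUS/TagBFP dips at the meristem center even without a degron, exaggerating stem-cell signaling.

That error needs central nuclei in the comparison. Both regions here lie in the periphery, where the degron-free ratio is nearly even, so the ordinary analysis holds. Segment nuclei on TagBFP, subtract background, and calculate VENUS/TagBFP. Average each kind of region within each meristem, and compare the twelve pairs. Read a lower uncorrected ratio between primordia as higher signaling.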